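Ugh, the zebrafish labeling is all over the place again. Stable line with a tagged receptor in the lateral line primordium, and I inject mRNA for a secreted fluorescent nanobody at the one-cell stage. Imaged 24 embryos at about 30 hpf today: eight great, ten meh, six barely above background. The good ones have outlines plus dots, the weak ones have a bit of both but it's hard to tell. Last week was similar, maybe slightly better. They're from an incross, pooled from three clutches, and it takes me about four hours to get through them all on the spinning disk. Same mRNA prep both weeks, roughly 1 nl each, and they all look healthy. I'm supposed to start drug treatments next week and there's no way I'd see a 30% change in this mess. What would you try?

I'd suspect uneven nanobody supply first, since injected dose varies and the mRNA is largely gone by 30 hpf. The incross probably adds to it.

1. To control dose, calibrate the drop in oil for each needle, inject into the cell, and co-inject a tracer mRNA in another color. Presort for similar, even expression. Try 50, 100 and 200 pg from a fresh aliquot.
2. Fix receptor copy number. Incrossed heterozygotes give two, one or zero tagged copies at 1:2:1, suspiciously close to your 8:10:6. Cross homozygotes to wild type so every embryo has one copy.
3. Limit stage drift, since the primordium travels a long way in four hours. Stagger clutches, match by somite position and interleave treatments.

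To tell these apart, measure extracellular fluorescence away from the primordium in today's images, and genotype the embryos if you kept them. Weak embryos with low background suggest poor supply, while normal background points to genotype.

The dots are probably internalized nanobody, so measure outlines separately: a drug that blocks uptake could lower total signal while raising surface receptor. Next week, image each embryo before and after treatment if the drug acts quickly, with vehicle controls. If scatter persists, inject purified fluorescent nanobody near the primordium shortly before imaging, and make a stable secreting line for the longer term.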